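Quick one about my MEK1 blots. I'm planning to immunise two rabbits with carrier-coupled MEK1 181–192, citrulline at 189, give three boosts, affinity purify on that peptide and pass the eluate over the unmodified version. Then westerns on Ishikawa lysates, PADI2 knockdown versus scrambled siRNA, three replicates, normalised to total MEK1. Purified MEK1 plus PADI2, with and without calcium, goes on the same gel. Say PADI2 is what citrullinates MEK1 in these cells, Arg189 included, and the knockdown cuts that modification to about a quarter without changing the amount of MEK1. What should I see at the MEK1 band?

Let's write down what we measure: the modification signal divided by total MEK1, in knockdown relative to scrambled. Antibody affinity cancels in that ratio, but any background that stays constant does not. If a fifth of the control band were background, a true 25% would read as 40%.

One source would be antibody that binds unmodified MEK1. We have depleted against exactly that sequence, so little should remain, and the purified lane without calcium tests it. That lane should be nearly blank at a MEK1 loading comparable to the lysates.

Could the antibody also see other citrullines in MEK1? It might, since the depletion does not remove antibodies that recognise citrulline with little regard for its neighbours. But we have stipulated that PADI2 makes those modifications too, so they should fall along with Cit189. To hide the drop, they would need to dominate the signal and resist the knockdown, which is unlikely. This limits a claim of site specificity, but hardly changes the prediction.

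Then we have something present in the lysates but absent from the purified standard: MEK2, which has an almost identical sequence here and runs very close to MEK1. Dividing by total MEK1 would not correct for it. However, unmodified MEK2 should be essentially invisible, and citrullinated MEK2 would most plausibly depend on PADI2 as well. We would need a substantial, independently modified pool to distort the ratio, and nothing here suggests one.

So we should see a band at roughly 45 kDa that is clearly weaker after knockdown, at about a quarter of the scrambled signal within the linear range, or slightly more with background. Total MEK1 should be unchanged. Purified MEK1 with PADI2 should give a strong band with calcium and little or none without it.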